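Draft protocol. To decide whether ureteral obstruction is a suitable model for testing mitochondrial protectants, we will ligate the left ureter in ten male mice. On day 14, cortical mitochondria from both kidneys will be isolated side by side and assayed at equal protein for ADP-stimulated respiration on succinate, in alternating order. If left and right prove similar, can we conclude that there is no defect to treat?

Comments. Ageing of the preparations on ice is the obvious concern, but alternating the order spreads it over both sides. More important is that the benchmark for health comes from inside the treated subject. When an intervention reaches the benchmark too, the comparison measures only the gap between two responses. In fat cells, a calcium pump inhibitor can lift resting respiration, so that an unchanged stimulated peak looks like a weakened response.

Your benchmark, the right kidney, takes on extra filtration and shares the injured kidney's blood. By day 14 its succinate respiration can be roughly halved. Similar rates could therefore mean that both kidneys are impaired, and you might discard a useful model. Revise as follows.

1. Add sham-operated mice, also sampled on day 14.
2. Process sham, left and right kidneys together at equal protein.
3. Estimate all three contrasts with confidence intervals, pairing kidneys within mice, and judge the model by obstructed against sham.
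4. If shams are unavailable, report only that no difference was detected between sides, with bilateral impairment not excluded.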